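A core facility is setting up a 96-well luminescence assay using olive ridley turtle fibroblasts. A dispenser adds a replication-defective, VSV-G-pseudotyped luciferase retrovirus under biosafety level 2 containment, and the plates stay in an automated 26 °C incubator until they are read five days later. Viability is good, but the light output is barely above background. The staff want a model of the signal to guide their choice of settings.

Each well's reading can be written as L = B + n·p·q, where B is background, n is the number of living cells, p is the transduced fraction and q is the light recorded per transduced cell.

These terms arise at different times. Growth and assay conditions largely govern n and q, whereas p is mostly settled around the time of infection. A constant 26 °C protects n but depresses p, because mammalian retroviral vectors transduce inefficiently at that temperature. Turning up detector gain amplifies background as well and adds no transduced cells.

For two infection temperatures followed by identical culture, q should be similar, so (L₂ − B)/(L₁ − B) ≈ (n₂/n₁)(p₂/p₁). Warming pays whenever the gain in delivery outweighs the loss of cells, and sea turtle fibroblasts can tolerate a single warm night.

Accordingly, program 16 hours at 37 °C in humidified 5% CO₂ after dispensing, then exchange the medium and resume 26 °C. Support across species is limited, so first compare equally dosed plates infected at 26, 30 and 37 °C. Check signal and renewed growth, using vector-free wells with and without polybrene to identify any source of damage.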